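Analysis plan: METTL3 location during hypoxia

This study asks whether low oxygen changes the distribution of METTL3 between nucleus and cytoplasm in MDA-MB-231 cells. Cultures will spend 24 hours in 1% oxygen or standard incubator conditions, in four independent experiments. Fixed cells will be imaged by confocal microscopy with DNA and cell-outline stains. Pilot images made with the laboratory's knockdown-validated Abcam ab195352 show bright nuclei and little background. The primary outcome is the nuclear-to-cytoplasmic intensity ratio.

**Antibody.** Localization will be measured with Proteintech 15073-1-AP. The pilot antibody largely misses cytoplasmic METTL3 in immunofluorescence, despite detecting both pools on denaturing blots. It would inflate the ratio and could conceal relocalization, and no later processing could recover the missing signal. Its knockdown validation establishes specificity only. Since this evidence comes from a single laboratory, the checks below will precede the main analysis and be repeated for new lots.

1. **Dilution.** We will stain control and METTL3-depleted cells across a dilution series and select the best separation in both compartments, so that diffuse background is not scored as protein.
2. **Positive control.** Additional cultures will receive 5 mM aspirin plus 3 mM nicotinamide for 24 hours, which can shift METTL3 into the cytoplasm of breast cancer cells.
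3. **Fractionation.** Whole-cell, nuclear and cytoplasmic lysates from every condition will be blotted for METTL3, lamin B1 and tubulin. The Abcam antibody may be used here.
4. **Tagged protein.** Where feasible, depleted cells will express tagged METTL3. Anti-tag and anti-METTL3 staining must show the same shift under our fixation conditions.
5. **Measurement.** Quantification will begin only after staining detects the cytoplasmic gain in the positive control. Each cell's ratio will be (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). Both corrected means will also be reported. Oxygen conditions will be compared using paired medians from each experiment.

**Interpretation.** A claim of redistribution will require imaging and fractionation to agree in direction, although their ratios may differ. If clean cytoplasmic fractions gain METTL3 while cytoplasmic staining stays flat, we will suspect the antibody and rely on the blots. Nuclear dimming without cytoplasmic gain, at unchanged total protein, will also prompt a review of the stain. Pilot images will be excluded from the ratio analysis because no correction factor exists.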